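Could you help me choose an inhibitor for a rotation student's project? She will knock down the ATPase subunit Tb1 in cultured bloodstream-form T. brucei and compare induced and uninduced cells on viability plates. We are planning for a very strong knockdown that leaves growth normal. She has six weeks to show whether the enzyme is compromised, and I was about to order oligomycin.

Order carboxyatractyloside, which inhibits the mitochondrial ADP/ATP carrier. In cells like hers its IC50 drops tenfold or more, while oligomycin's only halves. My bet is that they are sensitive to both because they have little ATPase to spare. Have her titrate it on both cultures and divide the uninduced IC50 by the induced one. About half the carrier disappears too, and I wouldn't wager on which loss makes this shift so big. Keep her last two weeks for blue native blots, and call it ATPase loss when they show fewer complexes.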